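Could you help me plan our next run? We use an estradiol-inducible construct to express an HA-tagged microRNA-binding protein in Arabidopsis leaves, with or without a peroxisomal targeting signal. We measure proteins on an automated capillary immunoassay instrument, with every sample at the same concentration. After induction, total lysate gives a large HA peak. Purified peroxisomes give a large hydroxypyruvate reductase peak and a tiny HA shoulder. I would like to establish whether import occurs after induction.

The amount of fusion found in a peroxisome reflects its survival and retention as well as its entry. An HA-tagged protein can therefore deliver RNA efficiently and still give almost no signal there, even with an antibody against the protein itself. Capillary detection faces the same shortage of protein as a blot.

Induce both lines together, and purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample. Recover RNA and protein from each.

Make a known microRNA partner your deciding measurement. Across biological replicates, it should accumulate in peroxisomes only when the signal is present. Confirm that both total lysates contain it and that marker recovery is comparable.

Run fusion and marker in separate capillaries. Use a concentration series within the instrument's working range to choose a higher peroxisomal input for the fusion, and report both inputs.

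If cargo arrives, accept import despite the tiny peak. If neither is detectable, import is unproven, and the C-terminus may be buried. Evidence for this behaviour is narrow, so rely on these controls for your inducible system.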